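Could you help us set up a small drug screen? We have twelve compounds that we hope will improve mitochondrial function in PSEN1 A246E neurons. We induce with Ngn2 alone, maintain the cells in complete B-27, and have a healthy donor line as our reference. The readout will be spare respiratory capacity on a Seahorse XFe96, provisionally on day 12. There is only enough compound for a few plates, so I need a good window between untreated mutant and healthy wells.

Move both lines into medium containing 2% B-27 minus antioxidants when doxycycline ends on day 5, and renew it every three days. The antioxidants in your current supplement probably protect the mutant neurons already, which could leave your compounds no deficit to rescue.

Next, book day 20. Ngn2 alone may take that long to reveal the loss, whereas co-inducing miR-9/9* and miR-124, without Bcl-xL, can bring it forward to day 12.

Before spending any compound, measure your window using untreated cells in both supplements on both days. The evidence is limited, and not every lab sees this effect.

Record baseline, then inject 1 µM oligomycin, FCCP titrated near 0.5 µM, and 0.5 µM rotenone and antimycin A. Score each well as (FCCP rate − final rate) / (last baseline rate − final rate).

Check cell numbers, maturity and CellROX staining alongside. Should healthy neurons decline, cut the withdrawal period equally for both lines. If the window holds, screen in that condition and report hits as rescue under reduced antioxidant support.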